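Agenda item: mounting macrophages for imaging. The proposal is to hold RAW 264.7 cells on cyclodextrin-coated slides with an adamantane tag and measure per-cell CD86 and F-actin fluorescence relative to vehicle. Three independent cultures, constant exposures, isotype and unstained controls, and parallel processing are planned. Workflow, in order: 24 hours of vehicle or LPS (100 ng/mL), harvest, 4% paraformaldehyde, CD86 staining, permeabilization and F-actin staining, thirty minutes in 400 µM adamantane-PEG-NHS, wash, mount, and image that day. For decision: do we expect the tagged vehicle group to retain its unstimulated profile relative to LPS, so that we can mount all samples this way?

The order of the steps largely determines what the tag can do. Coupling adamantane-PEG-NHS to the surface proteins of living macrophages, then anchoring them to a coated slide, could plausibly alter signaling and rearrange actin. Here the cells encounter the reagent only after 4% paraformaldehyde and permeabilization. They can no longer synthesize CD86, traffic it to the surface or remodel their cytoskeleton, so neither the tag nor any endotoxin accompanying it can activate the vehicle group.

Chemical interference with detection is a separate possibility. NHS esters modify lysines and could mask an epitope, but the CD86 antibody and the actin stain are already bound when the tag is added. Common fluorophores are not expected to react appreciably under these conditions. A little stain may dissociate during the extra thirty minutes, but both groups receive the same incubation in parallel, and imaging that day limits further loss. Nothing in that step would be expected to raise vehicle fluorescence selectively toward the LPS level.

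Fixation consumes some of the amines needed for tagging, which could weaken attachment. It ordinarily leaves enough for NHS labeling, though, and each cell can be held by many adamantane-cyclodextrin contacts. Because the endpoint is fluorescence per cell, a modest reduction in the number retained would not itself change the measurement.

Harvesting does occur while the cells are alive and can affect their shape and actin, so the measurements describe harvested cells. That handling is shared by both groups and is independent of the mounting method. Constant exposures, isotype and unstained controls, and three independent cultures suit the relative comparison being made. An additional untagged arm to test for activation would address a response that fixation has already made impossible.

The tagged vehicle group is expected to retain its unstimulated profile relative to LPS, and all samples can be mounted as proposed.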